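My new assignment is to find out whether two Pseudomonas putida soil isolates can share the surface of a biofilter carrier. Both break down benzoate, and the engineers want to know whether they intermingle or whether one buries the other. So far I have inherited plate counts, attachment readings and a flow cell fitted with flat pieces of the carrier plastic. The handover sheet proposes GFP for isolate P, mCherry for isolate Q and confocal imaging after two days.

I should build both isolates in both colors and see what each strain does alone before committing to a mixture. Under the proposed design, I couldn't tell whether a red mound came from Q's own habits or from its construct. In Streptococcus mutans, an mCherry construct can aggregate one isolate without reshaping another. Support for that is sparse, and the protein itself may not be the cause, so I can't predict what will happen in these organisms. Counts and attachment readings won't resolve it, since the same cells could lie flat or pile up.

First, I'll make P-GFP, P-mCherry, Q-GFP and Q-mCherry. Adding the two untagged parents gives me six cultures to grow separately on the carrier plastic, in at least three independent runs.

Next, I'll collect at least five stacks from every sample. All six get the same counterstain, spectrally clear of both reporters. Fluorescent dextran would show glucan in streptococci, but I'll need a matrix stain suited to these isolates. I'll score lawns versus clumps and measure coverage, clump size and thickness.

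Then comes the decision that everything rests on. A strain fails if it keeps differing from its own parent by more than the runs differ among themselves. Green gets no benefit of the doubt, and a pass in P says nothing about Q.

If only red Q fails, I'll use red P with green Q. If nothing fails, I'll run both color assignments and check that the same isolate takes the same position. If I can't assemble a passing pair, I'll try another reporter or vector. No mixture with a failed strain goes into an average.

Finally, I'll grow the accepted partners singly and 1:1, holding total inoculum constant. I'll measure height, volume per area and overlap, comparing each partner with that exact tagged strain alone. Side views alongside the projections should show the engineers whether either gets buried.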